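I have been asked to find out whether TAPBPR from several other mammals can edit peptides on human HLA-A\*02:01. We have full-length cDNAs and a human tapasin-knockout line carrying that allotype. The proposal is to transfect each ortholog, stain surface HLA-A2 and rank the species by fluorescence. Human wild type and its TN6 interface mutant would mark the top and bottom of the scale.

That scale won't work. TN6 loses binding to folded MHC-I, yet with its native anchor it still rescues, probably by chaperoning nascent molecules. I'll fuse each luminal domain to the HLA-G transmembrane domain, allowing surface delivery and making rescue a proxy for editing. First I'll run both human controls in both formats, scoring (mutant − vector)/(wild type − vector). TN6 should be high when full length and must fall near zero as a chimera. Orthologs may behave differently, so I'll measure total and surface TAPBPR and test purified ectodomains before calling any inactive.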